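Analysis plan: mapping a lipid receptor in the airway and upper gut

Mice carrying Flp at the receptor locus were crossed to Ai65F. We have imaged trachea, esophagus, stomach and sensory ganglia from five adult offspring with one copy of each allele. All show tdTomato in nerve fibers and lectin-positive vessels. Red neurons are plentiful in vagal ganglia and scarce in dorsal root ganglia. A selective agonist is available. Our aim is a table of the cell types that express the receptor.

Vessels will be provisionally classed as background. Ai65F can make tdTomato in the vessels of these organs without Flp, so agreement among animals does not demonstrate receptor expression. That pattern rests on limited, qualitative evidence, and we will check it in our colony.

1. We will image every listed tissue in mice with one Ai65F copy and no driver, using the same staining and exposure. No organ will stand in for another.

2. We will compare genotypes separately for vessels and nerves. Shared labeling will be left out of the table unless in situ hybridization independently shows expression. Only Flp-dependent labeling, including vessels if controls are clean, will be considered for current or developmental expression.

3. We will record agonist responses from red and unlabeled neurons in each ganglion type. Predictive value is red responders divided by all red neurons, and sensitivity is red responders divided by all responders.

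4. If dorsal root sensitivity is low, we will repeat the recordings in intact ganglia and try a second reporter. Scarce label will not be entered as absent expression.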